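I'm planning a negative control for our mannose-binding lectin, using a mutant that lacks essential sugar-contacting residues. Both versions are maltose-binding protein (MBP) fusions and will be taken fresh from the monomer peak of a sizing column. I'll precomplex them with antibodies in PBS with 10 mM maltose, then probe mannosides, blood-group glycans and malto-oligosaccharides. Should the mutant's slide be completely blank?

Sticky aggregates are the usual fear with mutants, but taking the fresh monomer peak largely deals with those.

What your mutation leaves intact is a second binding site, guarded by a soluble molecule that it likes less than some of the printed ones. Sheer excess doesn't always make up for that preference, probably because a cluster of proteins can grip a dense spot in several places.

So the mannosides should go dark, while maltotriose and longer chains may glow on both slides. You might conclude that the lectin has another site which your mutation missed.

Suspect MBP instead, since 10 mM maltose can leave it on those spots despite being about 10,000 times the Kd. Replace it with maltotriose, which competes about six times as strongly. Give both fusions 15 minutes in 10 mM maltotriose, apply them in that buffer, and add 1 mM to each wash. Alongside, run MBP alone at matching molarity with the same antibodies. It should bind the malto-oligosaccharides without competitor and be blank with it.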